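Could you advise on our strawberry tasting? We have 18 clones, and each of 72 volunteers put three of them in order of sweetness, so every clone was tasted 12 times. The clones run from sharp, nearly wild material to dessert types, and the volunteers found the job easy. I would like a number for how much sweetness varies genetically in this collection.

Check first whether 12 tastings can support that number. Rankings reveal the size of a gap only when the less sweet clone sometimes wins, and an easy tasting suggests that this seldom happened.

Fit a Thurstonian model, which treats each ranking as ordered normal scores, with residual variance one and one clone fixed at zero. Convert the covariances to quasi-variances q, one per clone. Then fit the clone means by REML with random clone effects and weights 1/q.

Before quoting the genetic standard deviation (SD), plot q against the means. Clones that nearly always win or lose get huge variances and almost no weight. Both tails effectively vanish, so the SD tends to be too small. Deleting those clones trims the spread too.

About 30 tastings per clone generally suffice if genetic SD is under twice residual SD. Beyond that, you may need over 100. These guides come from limited simulations, so simulate your panel, including spreads above your estimate. I would recruit more tasters and report only the sweetness order for now.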